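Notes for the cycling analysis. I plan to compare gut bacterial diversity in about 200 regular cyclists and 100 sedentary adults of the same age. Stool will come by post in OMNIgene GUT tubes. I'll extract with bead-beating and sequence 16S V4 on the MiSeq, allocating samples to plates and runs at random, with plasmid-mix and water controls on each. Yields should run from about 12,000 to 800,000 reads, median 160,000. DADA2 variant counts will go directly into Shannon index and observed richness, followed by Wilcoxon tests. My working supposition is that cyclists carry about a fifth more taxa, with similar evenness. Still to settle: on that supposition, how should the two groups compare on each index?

Richness and Shannon diversity come from ecological surveys, where comparisons assume similar sampling effort and individuals correctly assigned to species. Your reads only partly meet those conditions, so it is worth checking how much that matters.

Effort varies nearly 70-fold, and observed richness rises with depth even after DADA2, because rare variants need enough reads to be called. To create or erase a 20% difference, though, depth would have to differ substantially between the groups, probably by twofold or more. Random allocation makes that unlikely across 300 people, and stool supplies ample bacterial DNA in both groups. Depth should mainly add scatter. At a median of 160,000 reads, most samples will capture all but the rare tail, and Shannon is already fairly stable at 12,000.

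Variants are also not quite taxa, since one organism can contribute several 16S sequences and contaminants can add more. These effects should be similar in both groups. Stabilised, bead-beaten stool is just the sort of high-biomass material this workflow handles well, and your controls would reveal substantial contamination or spurious variants.

The indices also respond on different scales. Shannon equals evenness multiplied by the natural logarithm of richness. With evenness around 0.7, a fifth more taxa adds about 0.7 × ln(1.2), or 0.13 units.

On your supposition, cyclists should be higher on both. Expect observed richness to be roughly 20% higher, somewhat less if the extra taxa are very rare, and Shannon to be about 0.1 to 0.2 natural-log units higher, only a few per cent. The richness difference should be readily detectable. With a rough between-person standard deviation of 0.5, the Shannon difference is about two to three standard errors, so it could miss significance. I would check depth by group and repeat the richness comparison at a common depth, expecting less scatter and the same direction.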